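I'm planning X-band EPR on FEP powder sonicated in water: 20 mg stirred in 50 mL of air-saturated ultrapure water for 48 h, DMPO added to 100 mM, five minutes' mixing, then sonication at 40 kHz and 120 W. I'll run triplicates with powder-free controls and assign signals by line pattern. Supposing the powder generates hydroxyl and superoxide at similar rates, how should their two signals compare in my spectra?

Your spectra will show the adducts that form and survive until measurement, and DMPO treats these two radicals very differently. It captures hydroxyl at a few billion per molar per second, whereas its rate constant with the superoxide anion is only in the tens or below. Your 100 mM trap and the mild acidity of air-saturated water help, because protonated superoxide is trapped faster, but dismutation still competes.

Survival is at least as important. DMPO-OOH has a half-life of roughly a minute in water, while DMPO-OH typically lasts tens of minutes. For comparable signals, you would need similar capture efficiencies and almost immediate measurement. Instead, the hydroxyl adduct accumulates during sonication while the superoxide adduct soon plateaus, and three to five minutes of transfer and tuning removes roughly 90% or more of the latter. Some also converts to DMPO-OH, so superoxide can contribute to the apparent hydroxyl signal. Together, these effects could easily produce a difference of tens of times or more.

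Cavitation at 40 kHz can also generate hydroxyl without FEP. Your powder-free controls estimate that background, although particles can alter cavitation. It would add to the imbalance, but the imbalance would remain without it.

Expect a dominant 1:2:2:1 DMPO-OH quartet, with nitrogen and hydrogen splittings both near 14.9 G, and a weak or absent superoxide pattern, even at equal production rates. That absence would not show that superoxide was missing. To detect it, use BMPO or DEPMPO, whose superoxide adducts last much longer, measure after a short fixed delay, and confirm that superoxide dismutase suppresses the signal. Check the quartet by adding DMSO, which diverts free hydroxyl into a methyl adduct. A parallel DMPO run in DMSO can reveal superoxide, but the changed solvent means that it cannot give you the production ratio in water.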